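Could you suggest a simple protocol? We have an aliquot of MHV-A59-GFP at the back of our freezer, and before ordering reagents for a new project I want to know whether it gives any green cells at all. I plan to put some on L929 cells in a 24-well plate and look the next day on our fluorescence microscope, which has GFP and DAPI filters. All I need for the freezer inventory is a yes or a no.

Looking for green cells will answer this. Extra care is needed when GFP is used to measure how much of an L929 culture is infected, because some syncytia formed by this virus show no GFP and their nuclei get scored as uninfected. How often that happens hasn't been measured. For quantitative work, you would also detect tight clusters of DAPI-stained nuclei and check whether the dark ones are specific to infection.

You only need a yes or a no, however. A dark syncytium cannot undo the evidence of a green one beside it, so the ordinary check is enough.

1. Seed L929 cells so that they will form a healthy, nearly confluent layer on the day of infection. Include two wells that will receive medium alone.
2. Thaw the aliquot and handle it under your lab's approved containment procedures.
3. Inoculate duplicate wells at an MOI of about 0.1, going by the titer on the label. If you don't trust the label, use a few tenfold dilutions, and return the plate to the incubator.
4. Look at 20–24 hours, which is when GFP positivity peaks at that MOI. Don't leave your first look until the second day, since cell death rises rapidly after the peak.
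5. Focus in transmitted light, switch to the GFP filter, and scan across each well.
6. View the medium-only wells at the same exposure so that you don't mistake autofluorescent debris for a signal. Save an image of each condition.
7. If nothing is green and the monolayer is intact, look again the following day, and confirm with a known fluorescent sample that the microscope is working before you record a no.

You can skip nuclear staining and image analysis. If the inoculated wells contain clearly green cells and the control wells don't, write yes in the inventory and order your reagents.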